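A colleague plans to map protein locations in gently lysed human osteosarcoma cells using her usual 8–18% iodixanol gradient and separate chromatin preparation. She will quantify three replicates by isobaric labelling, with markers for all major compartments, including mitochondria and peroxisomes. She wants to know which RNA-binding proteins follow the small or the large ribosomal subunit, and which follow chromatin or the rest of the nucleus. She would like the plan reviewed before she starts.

A change of method would be worth considering if her question turned on peroxisomes versus mitochondria. In these cells, those two lie close on her gradient, and finely stepped differential centrifugation separates them better. Even for that pair, results depend on the lab, since pelleting followed by denser iodixanol performs well in mouse liver.

Here, however, those organelles are only reference compartments. She needs to distinguish the two ribosomal subunits, and chromatin from the remaining nucleus. Differential centrifugation resolves both pairs poorly. Her gradient workflow, with its chromatin preparation, offers higher overall resolution and justifies taking roughly three times as long to fractionate.

She should confirm her marker profiles in the customary pilot, keep each replicate within one multiplex, and normalise every profile to a total of one. For each pair of interest, she can divide the mean distance between marker sets by the mean distance within them, reading values near one as poor separation, and inspect later principal components before calling any overlap. The plan should go ahead as written.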